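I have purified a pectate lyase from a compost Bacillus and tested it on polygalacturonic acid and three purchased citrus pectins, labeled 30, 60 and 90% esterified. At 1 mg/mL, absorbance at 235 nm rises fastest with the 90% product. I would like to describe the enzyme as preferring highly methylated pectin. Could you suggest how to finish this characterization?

A quick conclusion could credit methylation for an effect of short chains, since commercial pectins differ in length, and length can predict activity better than methylation does. Measure each product's size by size-exclusion chromatography, and verify its methylation. Compare only similarly sized pectins, or gather about fifteen and regress rate on methylation, its square and size together.

Then fit v = Vmax·S/(Km + S) over 0.01–2 mg/mL for three similarly long pectins near 0, 55 and 80% methylation. Methylation often shifts Km far more than Vmax, so your ranking could vanish or reverse at another concentration.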